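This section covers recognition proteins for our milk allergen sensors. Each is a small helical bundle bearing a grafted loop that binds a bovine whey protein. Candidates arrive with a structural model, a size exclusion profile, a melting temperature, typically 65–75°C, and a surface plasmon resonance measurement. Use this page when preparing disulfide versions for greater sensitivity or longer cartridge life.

1. Measure the loop's natural source protein with the omitted contacts mutated. This sets a realistic goal, and candidates already there have less to gain.
2. Scan all helices for interhelical pairs with Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°. Leave contact and loop-shaping residues intact to preserve recognition.
3. Always include a scaffold-only pair connecting the far ends of the loop's supporting helices, alongside a junction pair and a loop-to-third-helix pair. Thermostable bundles may still splay, and the remote link can beat the others, lowering KD more than tenfold. Evidence is sparse, so test all three.
4. Assay every version with its parent, including those intended only for cartridge life, because no position is safely neutral. Survey 5 nM to 50 µM, then use twofold dilutions around each KD. Extend dissociation times to capture tighter binders.
5. Reject disulfide-linked dimers, which can mimic stronger binding. Choose by affinity and off-rate against your goal, since melting temperature cannot confirm loop geometry.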